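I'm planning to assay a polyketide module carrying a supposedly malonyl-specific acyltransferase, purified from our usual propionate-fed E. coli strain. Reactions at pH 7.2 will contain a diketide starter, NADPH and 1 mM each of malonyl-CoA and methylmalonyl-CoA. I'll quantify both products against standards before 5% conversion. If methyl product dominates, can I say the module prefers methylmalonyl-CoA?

Reading ability from output is risky whenever something needed might be missing. Retinal pigment cells, for instance, seem unresponsive to red light in fuel-free buffer, although their nitric oxide signal rises if pyruvate is present. Inside your strain, scarce malonyl-CoA can likewise make a malonyl-specific swap yield mostly methyl product, which is why culture tests need malonate plus MatC and MatB to import and activate it.

But that distortion depends on the cell setting the supply. Purification leaves its pools behind, and your tubes offer both extenders equally, with little depletion. So yes, that result would show that the module as a whole prefers methylmalonyl-CoA under these conditions. Run the assay as written and report the molar ratio.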